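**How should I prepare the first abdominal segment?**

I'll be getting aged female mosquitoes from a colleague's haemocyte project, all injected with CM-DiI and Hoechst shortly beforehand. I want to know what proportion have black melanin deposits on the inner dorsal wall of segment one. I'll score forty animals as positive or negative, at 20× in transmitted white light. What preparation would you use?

**Best answer**

You'll be working beside tissue that dissection damages, in animals that contain dye. That combination can spoil a measurement when the injured tissue becomes labelled and outshines the target. With CM-DiI, disrupted flight muscle fluoresces and hides first-segment haemocytes, which is why those are counted through the cuticle of intact mosquitoes.

However, the interference only matters if you are detecting fluorescence. You're looking for black deposits that block transmitted light. The muscle may well take up dye in your specimens, but that can't change whether you see melanin.

Make an ordinary dissected mount. Open the abdomen ventrally, remove the viscera, keep the whole first segment, and lay the dorsal wall flat with its inner face up. Score it in brightfield as planned.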